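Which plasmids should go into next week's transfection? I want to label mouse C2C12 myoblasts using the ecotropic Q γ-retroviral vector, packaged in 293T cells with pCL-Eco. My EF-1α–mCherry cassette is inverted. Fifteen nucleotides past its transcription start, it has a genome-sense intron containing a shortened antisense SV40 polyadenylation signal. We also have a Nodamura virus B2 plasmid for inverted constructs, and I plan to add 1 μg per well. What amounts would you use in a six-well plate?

Best answer: That intron just past the transcription start changes the recipe, and it means you should leave B2 out. It is a termination insert, designed to cut short the transcript that runs against the vector genome. B2, a suppressor of RNA interference, helps inverted cassettes that lack the insert, so adding both is tempting. But with your combination of ecotropic Q, 293T producers and an insert-bearing EF-1α cassette, B2 brings the titer down, for reasons that remain unsettled. The insert alone also does better than B2 alone, at around a million transducing units per mL.

Don't discard the plate if the producers fail to turn red. The insert silences the reporter in those cells, so judge the batch by what it transduces. Put dilutions on your C2C12 cells, pick a well under 25% mCherry-positive, and calculate positive fraction × cells seeded ÷ mL of supernatant.

For each 9.5 cm² well, use calcium phosphate with 2 μg of transfer plasmid and 2 μg of pCL-Eco, and leave the B2 in the freezer.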